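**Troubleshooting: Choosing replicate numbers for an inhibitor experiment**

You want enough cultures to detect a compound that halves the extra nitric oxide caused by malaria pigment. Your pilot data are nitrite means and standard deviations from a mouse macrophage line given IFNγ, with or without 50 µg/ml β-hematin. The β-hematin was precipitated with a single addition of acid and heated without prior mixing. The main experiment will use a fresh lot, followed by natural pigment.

**Likely problem:** The pilot effect may not transfer. That preparation favors aggregated nanocrystals, which can lift nitrite to about three times the IFNγ baseline, compared with about twice for parasite-sized synthetic crystals. Halving the extra signal would then mean a drop of 0.5 baseline units instead of 1. At equal variance, you would need about four times as many cultures. These magnitudes come from a single line, so measure your own.

**Remedy:**

1. Prepare β-hematin with stirred dissolution and 20 minutes of stirred, dropwise acidification to about pH 4. Anneal unstirred for 18 hours at 70°C, then wash and dry.
2. Require uniform 0.8–1.0 µm crystals on scanning electron micrographs. An infrared match says nothing about size.
3. Repeat the pilot with this lot and natural pigment, matched for heme. Sparse evidence indicates that natural pigment can be more active than acid-precipitated material, so simply discounting the old effect is unsafe.
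4. For each material, set Δ to half the nitrite increment above IFNγ alone. Use roughly 16(SD/Δ)² independent cultures per group for 80% power at two-sided 5% significance.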